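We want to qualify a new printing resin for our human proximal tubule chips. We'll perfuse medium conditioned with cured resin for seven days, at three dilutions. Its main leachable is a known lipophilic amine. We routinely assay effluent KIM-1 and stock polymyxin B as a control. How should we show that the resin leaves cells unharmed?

Your routine assay needs cells to mount a particular response on top of being damaged. Tests with an added hurdle undercount, because some true cases never clear it. A phage, for instance, can multiply in a bacterium yet fail to spread into a visible plaque.

Your hurdle is expressing and shedding KIM-1, so you could approve a toxic resin. Whether this amine escapes detection is unknown, but limited evidence shows benzalkonium doing so at ten times a cell-killing concentration, even with polymyxin B responding.

That control therefore can't support your negative. Stain every dilution and control in the chips with calcein AM, ethidium homodimer-1 and Hoechst 33342, and compare viability using chips as replicates. Measure the amine in inlet medium, effluent and lysates by LC–MS/MS. Qualify the resin only with viability preserved and exposure confirmed.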